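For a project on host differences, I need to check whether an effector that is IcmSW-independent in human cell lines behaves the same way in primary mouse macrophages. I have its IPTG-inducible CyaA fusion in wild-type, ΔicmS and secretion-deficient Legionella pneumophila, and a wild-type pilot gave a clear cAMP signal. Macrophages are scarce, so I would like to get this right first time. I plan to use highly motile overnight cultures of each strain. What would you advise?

Those overnight cultures could create an apparent host difference before the bacteria ever meet a macrophage. Cells lacking IcmS lose DotL to proteolysis as stationary phase begins, which weakens export of independent effectors too. An equally old wild-type culture suffers no such loss.

Settle the timing in broth, where it costs no macrophages. Compare DotL by immunoblot in equal cell amounts taken hourly from both strains. For the experiment, give IPTG for some 2.5 hours starting in early exponential phase, scheduled so that you harvest in late exponential phase with the mutant's DotL undiminished. Secretion already works then, so motility is unnecessary. Verify similar fusion levels, as that induction time is only a guide.

Spin equal numbers of washed bacteria onto the macrophages and measure cAMP one hour later. Express the mutant signal as a fraction of wild type after subtracting the secretion-deficient background from each. Reserve wells for RalF, expected near one, and SdeA, expected far lower. If RalF falls too, try younger cultures before attributing anything to the host.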